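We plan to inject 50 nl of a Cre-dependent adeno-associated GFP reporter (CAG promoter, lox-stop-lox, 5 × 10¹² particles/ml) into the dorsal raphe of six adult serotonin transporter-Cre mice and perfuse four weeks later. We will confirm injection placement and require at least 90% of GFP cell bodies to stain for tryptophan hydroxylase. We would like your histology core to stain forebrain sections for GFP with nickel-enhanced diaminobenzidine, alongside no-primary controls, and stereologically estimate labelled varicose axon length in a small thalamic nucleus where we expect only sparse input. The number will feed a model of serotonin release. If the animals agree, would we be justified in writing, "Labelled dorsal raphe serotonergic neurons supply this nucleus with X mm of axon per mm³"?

Serotonin transporter-Cre is active in some thalamic neurons during development, but a reporter delivered to the adult raphe won't record that history. Four weeks should be enough to fill forebrain axons, and incomplete transduction is covered by the word "labelled". The placement check should reveal spread into the median raphe.

That leaves whether the axons are serotonergic. A 90% cell body criterion is reassuring in a major target, where the intended neurons swamp any strays. Here their input is expected to be sparse, while neighbouring periaqueductal grey and non-serotonergic raphe neurons also project to parts of the thalamus. Suppose I label 1,000 cells. If 1% of the 900 serotonergic cells reach this nucleus, and 10% of the other 100 do, with similar arbours, about half the measured length is the wrong kind.

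Are strays plausible? A lox-stop-lox vector holds GFP in the sense orientation, so read-through or loss of the stop during production allows expression without Cre, and 50 nl delivers 2.5 × 10⁸ particles with a strong promoter. Nickel enhancement could then make weakly expressing axons count as fully as bright ones, even if their cell bodies were too dim to enter the colocalisation count.

No-primary controls can't catch this, because the GFP would be real. Varicosities aren't unique to serotonergic axons, and six mice could agree because they share the same leak. Any excess length would enter the model as serotonin release that doesn't exist.

So I wouldn't write the sentence from this design alone. I need identity established in the nucleus itself. I'll ask for an adjacent series stained for amplified GFP and serotonin transporter by immunofluorescence, and take X from the stereological length of double-positive axon.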